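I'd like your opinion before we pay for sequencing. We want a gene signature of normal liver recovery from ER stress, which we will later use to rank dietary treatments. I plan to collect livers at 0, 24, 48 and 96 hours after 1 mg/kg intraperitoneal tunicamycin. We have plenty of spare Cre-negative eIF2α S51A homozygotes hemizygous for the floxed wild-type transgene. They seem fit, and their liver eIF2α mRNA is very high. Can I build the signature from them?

Build it from their heterozygous littermates instead. At that dose your spare mice develop extensive hepatocyte death and die within three days. There would be no 96-hour group, and the earlier samples could give you a signature of liver failure. You might then rank diets by how well they reproduce it.

The high mRNA offers no assurance. The transgene multiplies total liver eIF2α message many times, yet protein rises by less than half. A shortage of wild-type protein is the likely reason the mice die, though patchy expression remains possible.

Here is how I would proceed.

First, fill every time point with Cre-negative heterozygous transgene carriers, with matched vehicle controls. Most survive this challenge, and the same cross often produces them. If a single endogenous wild-type allele might not give a full response, include wild-type mice too.

Second, if you sequence rescued homozygotes at all, model them as a separate genotype with a possible partial loss of function. Keep them out of the samples that define recovery. Try 24 hours or earlier for their collection, and check histology before making libraries, since a living mouse can have a badly injured liver. Later samples would need a pilot at a lower dose.

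Third, if supply forces you to consider homozygotes as the reference at that lower dose, challenge a few beside heterozygous carrier littermates. Track weight, clinical signs and ALT through all 96 hours, with humane endpoints. If those agree, check that the expression profiles agree as well. A match applies only to that stressor, dose and duration, so recheck if the diet experiments change any of them.

Hold the sequencing order until you have the heterozygous time course, and derive the signature from that.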